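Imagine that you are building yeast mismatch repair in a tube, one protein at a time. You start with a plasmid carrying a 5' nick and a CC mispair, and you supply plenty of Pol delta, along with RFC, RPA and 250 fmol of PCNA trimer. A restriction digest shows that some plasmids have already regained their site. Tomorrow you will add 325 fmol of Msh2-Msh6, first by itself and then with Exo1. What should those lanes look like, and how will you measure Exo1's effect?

Divide the moles of Msh2-Msh6 by the moles of PCNA trimer before you predict anything. Here you get 1.3, and at that slight excess you should expect the Msh2-Msh6 lane to contain almost no product.

Most people carry today's signal forward as a constant. But look closely at today's gel, and you should find one fragment running slowly. It carries a flap, because Pol delta restored the site by pushing the old strand aside. Msh2-Msh6 suppresses that displacement through its interaction with PCNA, and it need not bind the mispair to do so. It may compete for the clamp, although that is unproven.

Now add Exo1, and product comes back with both fragments at their proper sizes. Measure that recovery against the lane with Msh2-Msh6 alone, reporting total and mature product separately. If you subtract today's lane, you remove a background that is no longer there.

To check the blank, add PCNA until it exceeds Msh2-Msh6 and look for returning product. These ratios come from purified yeast proteins, so titrate your own system.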